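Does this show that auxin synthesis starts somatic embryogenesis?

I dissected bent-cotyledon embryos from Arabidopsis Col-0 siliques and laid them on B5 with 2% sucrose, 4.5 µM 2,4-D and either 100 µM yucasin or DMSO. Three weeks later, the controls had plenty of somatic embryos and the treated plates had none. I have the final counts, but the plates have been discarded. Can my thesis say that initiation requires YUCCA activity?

Best answer: That claim could mistake dead explants for a developmental block. Freshly dissected embryos can all die when placed straight on yucasin, and healthy DMSO controls cannot tell you whether yours did. Call this run inconclusive.

Repeat it with every explant spending its first day on your induction medium without yucasin. Then move half to yucasin and half to matched 0.1% DMSO. That day lets the tissue survive, and treatment still begins about five days before new embryo identity is detectable.

Try 50, 100 and 150 µM, looking for a dose that lowers yield in living tissue. Log growth, bleaching and arrest separately from embryo numbers. On day 14, switch to half-strength MS with 1% sucrose and no 2,4-D, and count a week later.

To address initiation, image a WOX2 reporter on days 5–9. Signal that appears and then fades points to failed maintenance instead.

The lethality rests on one laboratory's observation, so include a directly plated group if you want to check it in your hands.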